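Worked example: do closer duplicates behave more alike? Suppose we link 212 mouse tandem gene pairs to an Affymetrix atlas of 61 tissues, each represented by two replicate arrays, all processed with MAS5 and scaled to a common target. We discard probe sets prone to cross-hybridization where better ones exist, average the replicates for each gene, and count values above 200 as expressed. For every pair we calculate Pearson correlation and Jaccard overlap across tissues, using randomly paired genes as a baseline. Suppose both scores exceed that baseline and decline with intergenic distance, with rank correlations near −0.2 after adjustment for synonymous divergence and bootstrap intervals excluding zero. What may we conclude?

My first question is whether averaging the replicates could create this pattern. The arrays share a scale, and each gene is averaged within a tissue without reference to its partner or position. That reduces noise while preserving the tissue profile. A discordant replicate could push a value across 200 and alter a Jaccard score, but to generate the trend such errors would have to track intergenic distance across many pairs. I see no reason they would, and Pearson correlation, which needs no threshold, agrees.

Cross-hybridization deserves more thought, because some suspect probe sets remain where no better ones exist. These could make near-identical duplicates look coexpressed and inflate their advantage over random pairs. To explain the distance trend, though, they would have to be concentrated among closer pairs at the same synonymous divergence. Local gene conversion could contribute a little, but filtering and adjustment should remove much of that effect.

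I would conclude that these tandem duplicates have more similar tissue expression than random pairs, and that closer duplicates are modestly more alike at comparable synonymous divergence. A correlation near −0.2 corresponds to roughly 4% of the remaining rank variance, so distance predicts little about any single pair. Shared regulatory elements or chromatin are plausible explanations, although the association does not establish a cause. Unrelated neighbours also tend to be coexpressed, so I would need distance-matched nonduplicate pairs before calling the effect specific to duplicates.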